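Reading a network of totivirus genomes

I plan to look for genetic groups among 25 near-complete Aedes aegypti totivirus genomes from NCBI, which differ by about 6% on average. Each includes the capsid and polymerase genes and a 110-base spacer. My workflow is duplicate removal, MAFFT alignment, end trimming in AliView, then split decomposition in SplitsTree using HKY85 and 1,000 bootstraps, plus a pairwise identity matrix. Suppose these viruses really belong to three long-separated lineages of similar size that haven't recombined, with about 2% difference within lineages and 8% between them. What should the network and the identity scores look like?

I'll start by checking that the numbers fit. Lineages of eight, eight and nine genomes give 92 pairs within lineages and 208 between them. At 2% and 8%, that averages about 6.2%, matching the observed diversity. Without recombination, every site shares one tree, so the distances should be nearly additive.

I do wonder whether the capsid evolves faster than the polymerase, since HKY85 without rate variation would then undercount repeated substitutions. But both genes would still support the same groups. To distort them, fast sites would have to approach saturation. Even if one gene changed three times as fast as the other, their divergences would be only roughly 12% and 4%. Ignoring that, along with faster third codon positions, would shorten the long distances modestly and fairly evenly, which cannot erase a fourfold contrast or invent a lineage.

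Could the spacer be misaligned? Perhaps locally, but 110 bases among several thousand carry little weight, and sequences this similar align easily.

So I expect three tight clusters on three long stems meeting centrally, each stem roughly 0.03 substitutions per site and supported by at or near 100% of bootstraps. The network should be largely tree-like. Chance repeated substitutions may produce a few thin boxes, and relationships within clusters may look star-like or poorly supported. The identity matrix, ordered by cluster, should show three diagonal blocks near 98% against a background near 92%, giving two well-separated peaks in a histogram. The workflow should recover those lineages clearly.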